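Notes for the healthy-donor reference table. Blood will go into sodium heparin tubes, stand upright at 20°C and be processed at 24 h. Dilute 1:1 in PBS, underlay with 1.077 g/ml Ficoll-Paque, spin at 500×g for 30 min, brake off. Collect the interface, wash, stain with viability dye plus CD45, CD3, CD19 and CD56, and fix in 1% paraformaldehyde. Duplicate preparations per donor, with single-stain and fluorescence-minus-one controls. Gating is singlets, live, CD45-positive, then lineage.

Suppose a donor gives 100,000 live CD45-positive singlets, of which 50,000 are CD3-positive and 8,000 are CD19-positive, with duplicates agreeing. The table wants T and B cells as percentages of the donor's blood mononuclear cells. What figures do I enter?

Dividing by 100,000 gives 50% T cells and 8% B cells, but this assumes that every live CD45-positive cell at the interface is mononuclear.

A neutrophil in freshly drawn blood is denser than 1.077 g/ml and passes through the Ficoll. Here it first spends a day at 20°C among settling red cells and platelets, as glucose falls and lactate accumulates. Over those hours, some neutrophils become activated, release granules and swell, losing density. When the spin finally comes, they stop at the interface. They survive the washes, and many still exclude viability dye and express CD45, so they enter the denominator as lineage-negative cells. Both duplicates share this history and will agree, and the staining controls will not flag it.

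Neutrophils normally outnumber mononuclear cells by roughly two to one, so only a tenth of them need to float to make up about 17% of the preparation. After 24 hours, contamination of this order or greater is plausible and varies between donors. For illustration, 20% granulocytes would make the true figures 62.5% and 10%, while 35% would make them about 77% and 12%.

A resting T or B cell has a quieter day. It generally stays viable and buoyant and retains CD3 or CD19, so selective lymphocyte loss should be much smaller. The T-to-B ratio of about 6.3 is therefore reasonably secure.

The figures 50% and 8% should not be entered as percentages of mononuclear cells, since both are probably underestimates. The correct values require the donor's granulocyte count in that preparation. Excluding high-side-scatter, CD45-dimmer granulocytes while retaining monocytes gives a mononuclear count M, and the entries are then 100 × 50,000/M and 100 × 8,000/M. Because aged neutrophils can overlap monocytes in scatter, the plan should add CD66b or CD15, and ideally process blood within about 6–8 hours.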